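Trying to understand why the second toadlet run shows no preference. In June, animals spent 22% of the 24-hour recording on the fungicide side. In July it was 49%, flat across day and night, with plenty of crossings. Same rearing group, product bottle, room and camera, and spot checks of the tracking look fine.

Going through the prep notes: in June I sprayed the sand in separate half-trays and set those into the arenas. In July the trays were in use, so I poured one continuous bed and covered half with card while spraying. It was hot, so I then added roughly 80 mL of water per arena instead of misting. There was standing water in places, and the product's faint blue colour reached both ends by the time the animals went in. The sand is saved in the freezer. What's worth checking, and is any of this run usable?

The fungicide almost certainly spread across the arena, leaving the toadlets no clean side to choose. A continuous bed and standing water gave it a route, and the blue at both ends shows that at least the dye travelled. Frequent crossings and a flat 49% fit that well.

Dye and active ingredient can move differently, so residue analysis is the direct check. If the sand was frozen by position, send samples from both ends of two or three arenas, plus unused sand. Similar concentrations would confirm it. A strong remaining contrast would suggest that waterlogging or heat overrode avoidance. If the sand was pooled, skip the analysis, as it cannot answer the question.

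July is not usable as a preference test and does not contradict June. Report it as excluded because treatment separation failed. Activity and health records are worth keeping as descriptive observations, though the dose is uncertain.

Repeat with separate, watertight half-trays, bringing both to the same moisture by weight before spraying and only misting afterwards. Use unexposed toadlets, include water-only arenas and log the temperature. If the trays are busy again, shallow food containers will do. Leave one spare arena for 24 hours beforehand to check that the colour stays put and the sand stays damp.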